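Bare stainless steel can sharply reduce the amount of some viruses recovered after a day of wet contact. An antiviral coating judged against that steel may therefore seem useless, although it performs well against inert plastic.

RNA splicing assays have a similar trap. A short sequence used as a neutral reference can contain an overlooked motif that suppresses a splice site, making real suppressors look inactive. In both cases, the reference is already doing the job being tested.

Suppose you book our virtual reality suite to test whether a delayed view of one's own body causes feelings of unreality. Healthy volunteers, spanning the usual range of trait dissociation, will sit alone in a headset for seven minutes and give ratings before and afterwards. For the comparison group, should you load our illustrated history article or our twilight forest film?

We recommend the article. Whichever you load becomes your zero, and the forest could be your steel or your suppressing sequence. If it makes viewers feel detached, the delay's effect will be underestimated, and you might discard a working induction.

On an ordinary screen, passively watching a nature video alone in dim light raises depersonalization/derealization (DPDR) in people with average or high trait dissociation. Reading factual material appears to leave DPDR largely unchanged, though it can increase absorption. We suspect the same in headsets, but this needs checking.

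Display the article for the full seven minutes at matched brightness, and ask participants to read until stopped. Collect trait scores on a separate day, and score DPDR apart from absorption. Check the readers' own change at low, average and high trait levels: their DPDR should stay roughly flat. Use the forest only as a third arm.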